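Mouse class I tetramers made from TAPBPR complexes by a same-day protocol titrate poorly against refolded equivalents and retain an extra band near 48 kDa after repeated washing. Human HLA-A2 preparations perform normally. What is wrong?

The band is most likely TAPBPR still bound after incomplete peptide loading. TAPBPR widens the groove and weakens peptide binding, so even a strong binder can load slowly onto H-2Dd, whereas HLA-A2 can release the chaperone within an hour. Other mouse allotypes may differ. Washing removes only released chaperone, and what stays bound leaves fewer functional arms per tetramer.

- Most likely, the exchange is too short. Incubate overnight at 4°C with at least a tenfold molar excess of peptide over MHC monomer, then wash on a 100 kDa filter, keeping peptide in the buffer for individual tetramers. Don't count on extra peptide or warmth to replace the time.
- Alternatively, the peptide is weak or poorly dissolved. Try fresh stock at 50- to 100-fold excess alongside a known strong binder, again overnight.

Compare same-day and overnight aliquots by titration and SDS-PAGE, with a TAPBPR reference lane. The band should disappear as staining improves, though H-2Dd may still titrate somewhat behind refolded tetramer. If the band persists after longer loading, exchange as monomer and purify by gel filtration before tetramerising, or refold conventionally.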